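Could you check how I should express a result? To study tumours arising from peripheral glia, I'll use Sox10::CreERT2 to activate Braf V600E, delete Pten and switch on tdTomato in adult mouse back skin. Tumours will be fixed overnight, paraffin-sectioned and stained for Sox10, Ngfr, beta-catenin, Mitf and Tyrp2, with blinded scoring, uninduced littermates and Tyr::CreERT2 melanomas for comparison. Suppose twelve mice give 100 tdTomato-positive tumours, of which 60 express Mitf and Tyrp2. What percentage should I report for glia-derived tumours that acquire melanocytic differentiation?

Your denominator depends on what tdTomato records, which is that a cell or its ancestor had active Cre when you gave tamoxifen. Sox10 is expressed in peripheral glia, but also in the melanocyte lineage, including cells in the hair follicles of adult back skin. Your driver can therefore activate Braf, delete Pten and switch on tdTomato in both populations.

Imagine that no glial tumour ever acquired melanocytic features. Recombined melanocytes would still produce tdTomato-positive tumours expressing Mitf and Tyrp2, while glia could supply the tumours lacking those markers. You could get exactly your 60 and 40. This is unlikely to be a minor contribution, because Braf V600E with Pten loss efficiently generates melanoma from mouse melanocytes, as your Tyr::CreERT2 comparison relies on. That route could account for most or all of the 60.

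The other stains won't resolve it. Sox10 is shared, Ngfr can appear in both glial tumours and dedifferentiated melanomas, and beta-catenin reflects cell state rather than ancestry. Uninduced littermates test for recombination without tamoxifen, while resemblance to Tyr::CreERT2 melanomas fits either origin. Even the 40 negative tumours aren't necessarily glial, since melanomas can lose pigment-lineage markers.

You can't give a percentage for glia-derived tumours acquiring melanocytic differentiation from these data. Report that 60% of tdTomato-positive tumours induced with Sox10::CreERT2 (60 of 100, from twelve mice) expressed Mitf and Tyrp2, with cell of origin undetermined. To measure conversion, you need induction restricted to glia, using a driver or intersectional strategy shown to spare melanocytes and their stem cells shortly after induction. Plp1::CreERT2 can also label melanocytes, so it isn't an automatic fix. Local induction in a nerve away from skin, or transplantation of purified recombined glia, would test whether glia can make this transition.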